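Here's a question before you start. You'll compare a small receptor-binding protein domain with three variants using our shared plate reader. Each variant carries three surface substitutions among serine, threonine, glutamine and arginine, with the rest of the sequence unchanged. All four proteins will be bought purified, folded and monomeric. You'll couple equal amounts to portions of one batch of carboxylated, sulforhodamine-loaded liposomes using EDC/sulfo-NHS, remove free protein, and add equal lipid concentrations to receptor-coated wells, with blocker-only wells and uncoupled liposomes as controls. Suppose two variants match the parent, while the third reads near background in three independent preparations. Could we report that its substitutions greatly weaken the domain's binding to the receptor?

To read a dark well as weak binding, you need the protein to be intact, attached in a usable orientation, and present in comparable amounts on liposomes that still hold their dye. Buying folded, monomeric material largely settles the first point. Orientation is also unlikely to change drastically, because sulfo-NHS esters react mainly with lysines and the N-terminus, and your substitutions neither add nor remove those sites.

The amount attached is less secure, since you have matched only protein input and lipid. Activated esters hydrolyze while coupling proceeds, and the yield often depends on electrostatic attraction concentrating protein at the negatively charged surface. Replacing up to three arginines could appreciably reduce that attraction for a small domain, or even reverse its net charge. Liposomes survive washing through multiple receptor contacts, so a moderate drop in protein density could send the signal to background with no change in affinity. Gaining arginines could instead hold the domain against the membrane or promote aggregation and loss of liposomes. How likely either is depends on the actual substitutions and coupling pH, and both would be much less plausible if the third variant's charge is unchanged.

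Your controls would not reveal these failures. Blocker-only wells and uncoupled liposomes measure nonspecific sticking, the two successful variants show only that their own conjugates work, and a sequence-dependent coupling defect would recur in all three preparations.

You can separate the explanations on the same reader by titrating each free protein against parent-coated liposomes in receptor-coated wells, so that the variant never has to be coupled. If it competes as well as the parent, the defect lies in its conjugate. If it needs far higher concentrations, your interpretation is supported.

As it stands, there is a real risk of reporting poor coupling as poor binding, so run that competition before making the claim.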